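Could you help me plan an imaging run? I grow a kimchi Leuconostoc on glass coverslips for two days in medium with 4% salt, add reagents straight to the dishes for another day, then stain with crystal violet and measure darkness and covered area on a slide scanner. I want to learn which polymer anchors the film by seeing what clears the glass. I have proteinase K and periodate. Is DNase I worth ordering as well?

Yes, order it. DNA may anchor even a two-day film, and DNase can reduce staining in salty spent medium. Your other reagents might leave darker, wider patches, possibly because loosened cells remain attached and bind more dye. Your scanner would score that as extra biofilm. Support for this pattern is limited, so check your strain. Run complete-buffer controls and cell-free coverslips, divide blank-corrected treated optical density by blank-corrected control density, and test both ways. A fall supports a role for that polymer. Check any rise against confocal biovolume, since extra stain without extra volume suggests altered dye binding.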